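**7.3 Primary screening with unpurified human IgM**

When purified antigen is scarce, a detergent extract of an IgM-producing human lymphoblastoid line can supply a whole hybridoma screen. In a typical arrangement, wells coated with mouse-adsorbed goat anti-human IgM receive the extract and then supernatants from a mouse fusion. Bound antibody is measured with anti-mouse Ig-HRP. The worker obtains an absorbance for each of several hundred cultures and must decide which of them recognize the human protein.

Absorbance alone cannot settle this. Despite adsorption, the coating serum may recognize mouse μ chains, so that potentially every IgM-secreting culture appears positive. Medium and IgG controls give no warning. Documentation is sparse and antisera vary, so each lot should be examined.

1. Apply unrelated mouse IgM and IgG at culture concentrations, omitting extract and coat in turn. An IgM signal requiring only the coat indicates cross-capture.
2. As the principal safeguard, develop duplicate plates with protein G-HRP, which does not detect IgM. These plates require an F(ab')2 coat, since intact goat IgG binds protein G. Unrelated IgM should now be negative, and a known mouse IgG against human IgM should be positive.
3. Continue the original assay to recover IgG antibodies that protein G detects poorly.
4. Isotype all hits and retest them without extract. Extract-dependent wells found by both detectors are IgG candidates. Evaluate IgM-class hits separately on directly coated antigen.
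5. Exclude binding to co-captured proteins by using purified IgM and cells that do or do not express it.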